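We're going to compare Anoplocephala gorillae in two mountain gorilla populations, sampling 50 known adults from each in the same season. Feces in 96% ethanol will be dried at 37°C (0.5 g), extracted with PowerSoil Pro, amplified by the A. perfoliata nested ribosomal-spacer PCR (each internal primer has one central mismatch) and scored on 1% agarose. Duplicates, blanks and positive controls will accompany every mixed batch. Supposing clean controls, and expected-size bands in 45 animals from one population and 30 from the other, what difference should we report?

Let's first ask whether the borrowed primers could miss the worm. Polymerase is most sensitive to mismatches at the 3′ end, and a single central mismatch usually costs only a few degrees of melting temperature. These primers also act on already amplified template, and after the first copies their products match perfectly. With bands in 75 animals, wholesale failure is excluded. To create the gap, we would need to miss an extra third of infections in just one population, despite identical primers and mixed batches.

Could we be amplifying unrelated fecal DNA? It would have to support two nested primer pairs and yield the right size, in about 15 more animals at one site. That is unlikely for plant, bacterial or host DNA. A related tapeworm is more conceivable, but A. gorillae is the common one in mountain gorillas, and sequencing a few bands from each population would confirm identity.

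We should report fecal PCR prevalences of 90% and 60%, a difference of 30 percentage points, with a 95% confidence interval of roughly 14 to 46 points and p of about 0.001. The first population has 1.5 times the detectable prevalence in that season, although this does not measure worm burden.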